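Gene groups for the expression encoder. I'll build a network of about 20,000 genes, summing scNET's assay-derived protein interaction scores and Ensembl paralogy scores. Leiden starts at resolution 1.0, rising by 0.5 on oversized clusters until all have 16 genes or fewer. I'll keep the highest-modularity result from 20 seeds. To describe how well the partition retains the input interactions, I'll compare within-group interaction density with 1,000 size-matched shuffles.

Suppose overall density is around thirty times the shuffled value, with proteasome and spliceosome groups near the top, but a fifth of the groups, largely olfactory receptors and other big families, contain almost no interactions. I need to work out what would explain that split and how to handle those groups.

Think about what each protein goes through in an interaction assay. A proteasome subunit is abundant, assembles with its partners, and stays bound through lysis and washing, so it is recovered with many neighbours. Many spliceosomal proteins behave similarly. An olfactory receptor is usually not expressed in the assayed cells. If forced on, it often stalls in the endoplasmic reticulum, then loses its membrane during extraction, and it is poorly suited to a nuclear two-hybrid assay. It therefore enters your network with few interaction edges but hundreds of paralogues. Leiden sees only summed weights, so it groups those genes by paralogy and splits the family until the pieces fit your cap.

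One possible worry is that the dense groups reflect predicted or text-mined associations, which favour famous complexes. Those would have to supply much of your interaction weight, but your scores are assay-derived and paralogy is a separate, identifiable input. Uneven experimental coverage can sharpen the split without making the observed interactions artificial.

Scoring the same edges you clustered would also be circular if you claimed independent biological validation. You are only describing retention of the input, so the thirtyfold enrichment over size-matched shuffles is a fair summary.

The split is most likely the expected result of combining two edge types: some groups are held together by physical interactions, and others by family membership. Confirm this by calculating each group's share of internal weight from paralogy and its members' interaction degree across the whole network. I expect the sparse groups to be paralogy-dominated, with few interactions available to retain. Keep them, label them as family-based, and report their density separately alongside the overall figure and the fraction of interaction weight retained. Their missing edges don't show that the proteins lack partners, and they give you no reason to drop the genes or retune Leiden.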